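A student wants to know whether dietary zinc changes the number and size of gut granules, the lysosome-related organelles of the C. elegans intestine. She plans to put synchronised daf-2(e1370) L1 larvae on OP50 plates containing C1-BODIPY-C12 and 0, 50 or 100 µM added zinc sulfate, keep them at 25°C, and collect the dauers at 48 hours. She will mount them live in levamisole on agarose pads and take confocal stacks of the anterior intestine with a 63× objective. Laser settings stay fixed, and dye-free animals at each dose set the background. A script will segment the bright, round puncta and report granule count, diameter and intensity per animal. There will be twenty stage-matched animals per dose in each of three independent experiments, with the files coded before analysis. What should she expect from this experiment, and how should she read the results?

Plenty of bright, round puncta are likely to appear, but many will probably not be gut granules. C1-BODIPY-C12 is a fatty acid analogue, and although it can reach lysosome-related organelles, it is also incorporated into neutral lipid and stored in lipid droplets. At 25°C, daf-2(e1370) larvae lay down abundant fat on their way into dauer, so droplets could dominate the images. The two compartments overlap in size and shape, leaving the script no dependable way to separate them. An effect of zinc on fat storage could then pass for a change in granules, while a real granule response could be lost among unchanged droplets.

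The controls do not resolve this. Dye-free animals show how much signal is autofluorescence, including any change with zinc, but cannot show which organelle holds the dye. Coding and replication would make the measurement unbiased and reproducible without establishing what was measured.

Other concerns carry less weight. Dauers do not feed, but these larvae take up dye and zinc beforehand, although unequal feeding could affect brightness. Zinc might slow development, which stage matching largely covers. Levamisole acts slowly on dauers, but that should mainly cost time at the microscope.

As designed, the results should be read as changes in BODIPY-labelled structures, with neither a difference nor a null result attributable to gut granules. To answer the original question, she should cross a granule membrane marker such as PGP-2::GFP into the daf-2 strain and segment on that, omitting the spectrally overlapping green dye. Because excess zinc can make granules bilobed, the script should accept non-round outlines, so that remodelled granules are not discarded or counted twice. Count and diameter, compared across the three independent experiments, would then describe how zinc affects gut granules in daf-2 dauers.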